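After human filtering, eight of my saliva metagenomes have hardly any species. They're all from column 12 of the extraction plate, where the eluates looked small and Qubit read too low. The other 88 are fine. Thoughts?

The extraction almost certainly failed in column 12. Eight small eluates in one column point to a dispensing problem, such as a reservoir running low or poorly seated multichannel tips. Less likely are bead loss from a misaligned magnet or, with a filter plate, incomplete flow-through. Too little DNA then gives a poor library with few detectable species.

To confirm, compare raw read counts, duplication and human percentage with the other 88. Few reads, heavy duplication or lots of adapter dimer would all fit. If you still have the plates, look for uneven leftover volumes. If only the elution buffer ran short, re-eluting the retained beads or membranes in 50 µl may recover the DNA.

Otherwise, re-extract those eight from leftover saliva, alongside a blank and two samples that worked, to check for a batch effect. Quantify before making libraries. Allow 10 to 20% spare reagent, and if a robot was involved, test column 12 with water first.

If no saliva remains, concentrate the eluates and try a low-input library kit, or recollect. Sequencing the existing libraries deeper will mostly buy duplicates. Leave the current profiles out as technical failures, and check whether those eight belong to one study group, since losing them could bias your comparison.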